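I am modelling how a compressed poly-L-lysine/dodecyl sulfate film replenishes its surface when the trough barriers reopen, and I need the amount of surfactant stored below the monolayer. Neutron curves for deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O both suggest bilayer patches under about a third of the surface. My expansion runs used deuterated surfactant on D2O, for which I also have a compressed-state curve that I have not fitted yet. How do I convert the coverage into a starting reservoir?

First fit the coverage for deuterated surfactant on D2O in its own right, allowing zero, because that is the composition you expanded. Structures under a monolayer can depend on isotopic composition, and agreement between your other curves does not predict this one. Coverage as large as yours could become undetectable. That is not established for polylysine, so check it as follows.

1. Simulate each contrast from no patches to well above one third coverage. Begin the unfitted curve with only the monolayer and its bound polylysine, removing both the bilayer and the polymer below it.

2. Calculate layer scattering length densities as Σφᵢρᵢ, the volume-weighted sum of component values, corrected for proton exchange. Deuterated bilayers almost vanish against D2O, so this curve senses a reservoir mostly through its polymer.

3. Tie chains, headgroups and bound polymer across contrasts, keeping chains and headgroups equimolar. Tie the extended layers' thicknesses too, but release their volume fractions.

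4. Compare that result with a fully tied fit before altering the bound polymer. Keep separate fractions only if the improvement is clear.

5. Calculate Γ = Σφd/(N_A V), where φ is surfactant volume fraction, d is layer thickness, N_A is Avogadro's number and V is molecular volume. The bilayer terms give your reservoir. Check the total on air-contrast-matched water at Q = 0.01–0.03 Å⁻¹. A value above about 4.2 μmol/m² supports storage in that composition alone.

If the tied fit holds and the third curve is sensitive to patches, use the common reservoir. If that curve gives zero, report no extended structures resolved, and run your model from zero up to the largest reservoir the data permit. Repeat films and ellipsometry on each composition will help show whether film variability or misassigned polymer contributed. Borrowing the one-third figure could give you a release rate for material that was never there.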